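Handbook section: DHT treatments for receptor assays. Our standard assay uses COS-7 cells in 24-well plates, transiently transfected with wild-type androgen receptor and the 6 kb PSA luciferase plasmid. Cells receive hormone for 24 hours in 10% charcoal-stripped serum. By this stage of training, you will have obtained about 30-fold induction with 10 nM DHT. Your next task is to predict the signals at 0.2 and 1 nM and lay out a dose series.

Scaling down by DHT affinity could overstate these signals tenfold or more.

1. Expect roughly baseline at 0.2 nM and no more than about twofold at 1 nM, because PSA induction can rise steeply above that.
2. Test vehicle, 0.2, 1, 2, 3, 5, 10, 30 and 100 nM to locate the rise and plateau.
3. Include a tandem-element reporter, which needs less hormone. If it responds at 1 nM and PSA responds at 10 nM, flat PSA wells probably reflect the promoter.
4. Verify the threshold in your cells, since findings differ among laboratories.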